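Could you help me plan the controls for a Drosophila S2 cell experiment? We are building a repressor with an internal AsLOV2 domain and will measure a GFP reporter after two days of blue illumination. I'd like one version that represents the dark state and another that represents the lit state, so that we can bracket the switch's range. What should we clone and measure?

Clone Q513L alongside C450V, add I532E/A536E as your lit mimic, and test them under the entire two-day exposure before using any as a reference. The numbering follows full-length phototropin.

Simply assuming that they mark fixed endpoints could distort your range. With Gal4-VP64 as the host in HEK293T-derived cells, overnight light moves C450V and I532E/A536E output some twentyfold, but leaves Q513L alone. Findings differ from lab to lab, so check this risk directly in your fly cells.

1. Plate the mutants, the parent and the repressor lacking AsLOV2 in matched dark and illuminated sets.
2. Measure GFP within its unsaturated range and subtract autofluorescence.
3. Look at the repressor lacking AsLOV2. Any response there is independent of the domain. If it is flat, a responding mutant isn't locked.
4. Require each dark candidate to match the parent's dark GFP level in both sets. Verify expression if the repressor is inactive in darkness.

Treat unlit I532E/A536E as only a partial shift toward the lit state, and take your dark reference from a mutant that passes step 4.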